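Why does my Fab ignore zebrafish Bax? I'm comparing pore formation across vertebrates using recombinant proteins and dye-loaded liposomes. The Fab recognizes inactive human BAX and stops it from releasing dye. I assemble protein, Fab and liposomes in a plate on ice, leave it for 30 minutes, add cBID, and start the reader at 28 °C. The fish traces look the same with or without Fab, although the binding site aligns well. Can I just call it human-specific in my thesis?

Give the Fab time with each protein at 28 °C before cBID goes in, and decide about specificity afterward. Try 30 minutes at 0.1 mg/mL, keeping a matching plate on ice. Those amounts are borrowed from membrane assays, so expect to adjust them.

Your fish protein could be mostly unbound when it enters the reader. Activation would then remove the shape your Fab recognizes, and escaped dye cannot be recaptured. Neither the human control nor the alignment rules this out, since something outside the contact residues, such as a loop that must move, might slow binding.

Include equally warmed wells without cBID, with and without Fab. If those leak, this pre-incubation may not suit your material. Also run a native gel after each pre-incubation to see whether more complex accompanies less release. If blocking is partial, wait longer until binding levels off, then increase the Fab.

I'm extrapolating from one antibody against human and mouse BAK, and warmth won't create an absent epitope. Still, with only the cold pre-incubation tested, your thesis should say "inconclusive."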